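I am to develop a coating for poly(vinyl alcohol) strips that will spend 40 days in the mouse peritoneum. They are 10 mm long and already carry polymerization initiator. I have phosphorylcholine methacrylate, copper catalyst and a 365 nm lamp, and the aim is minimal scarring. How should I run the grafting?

My instinct is to maximize the treatment and trust an easy readout. But forcing a process can damage the product while that readout still improves. Lung organoids pushed hardest to differentiate show strong markers yet can be difficult to recover as living cells, for unknown reasons.

For me, that would mean growing polymer until the strips wet perfectly, and getting worse implants. Micrometre brushes on this gel can provoke much more fibrosis than no coating, probably by roughening it. Brushes of about ten units stay smooth and can prevent encapsulation.

So I'll combine 500 mM monomer with 50 mM sacrificial initiator, sparge with argon for 30 minutes and irradiate for 20 hours. I'll expect little change in contact angle, verify surface phosphorus, and implant only batches no rougher than bare strips.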